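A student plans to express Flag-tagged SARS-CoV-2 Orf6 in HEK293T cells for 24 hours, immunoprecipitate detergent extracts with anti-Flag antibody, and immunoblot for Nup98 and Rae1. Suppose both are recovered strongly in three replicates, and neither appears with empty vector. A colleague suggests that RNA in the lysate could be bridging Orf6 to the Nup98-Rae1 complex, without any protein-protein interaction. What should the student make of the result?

I start with what co-immunoprecipitation assumes. It works best for soluble protein complexes that survive detergent and are not tethered to other things by long polymers. Rae1 and Nup98 can bind RNA, so the colleague's idea is reasonable, and empty vector would not exclude it.

For RNA to explain the result, though, Orf6 would also have to hold RNA firmly enough to give strong recovery after washing. Orf6 is a 61-residue, membrane-associated protein with an acidic tail and no recognised RNA-binding domain, making it a poor candidate. That tail is known to bind directly in the positively charged RNA-binding groove of Rae1-Nup98, anchored by methionine 58. It competes with RNA, so I would expect RNA to hinder the association, if anything.

Could its hydrophobic portion drag down membrane fragments instead? That would require poor solubilisation, and nothing here suggests it.

I would have the student read this as a real association of Orf6 with Nup98-Rae1, consistent with direct binding, although the pull-down alone does not prove directness or separate contact with each partner. RNA bridging is unlikely. If the colleague wants a demonstration, I expect recovery to survive RNase treatment and to be largely lost with the M58R variant.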